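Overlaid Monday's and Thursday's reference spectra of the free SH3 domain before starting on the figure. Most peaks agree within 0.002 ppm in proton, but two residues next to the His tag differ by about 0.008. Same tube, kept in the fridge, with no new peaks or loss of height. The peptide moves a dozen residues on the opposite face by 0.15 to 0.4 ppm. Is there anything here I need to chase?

No, go ahead with the figure. A 0.008 ppm difference beside a His tag is most likely a tiny pH drift, since histidines titrate near the usual sample pH. With no new peaks or lost height, there's no sign of degradation or aggregation.

Your peptide shifts are roughly 20 to 50 times larger and on the opposite face, so the interpretation is the same with either reference.

Use the spectrum recorded closest to the titration, ideally its own zero point, and keep those two residues in the plot like any others. If you show combined proton and nitrogen shifts, give the nitrogen weighting and your cutoff in the legend. You can also say that repeat references agreed within 0.01 ppm in proton.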